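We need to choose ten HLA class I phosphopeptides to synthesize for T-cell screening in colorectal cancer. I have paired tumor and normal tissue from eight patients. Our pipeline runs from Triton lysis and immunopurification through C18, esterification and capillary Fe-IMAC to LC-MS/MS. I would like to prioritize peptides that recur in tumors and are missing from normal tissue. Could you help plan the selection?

Your ranking depends on what "missing" means. With C18, hydrophilic candidates can vanish, and residual Triton or polymers can suppress a normal sample's signal, making shared peptides look tumor-specific. Build the shortlist on hydrophilic interaction (HILIC) cleanup instead.

1. Supplement every lysate with 2 mM MgCl₂ and 100 U/mL Benzonase so DNA does not stall enrichment.
2. Spike equal amounts of phosphopeptide standards into all eluates before drying.
3. Use equilibrated 10 µL polyhydroxyethyl aspartamide tips. Redissolve each sample in 10 µL of 200 mM ammonium formate, pH 3, add 90 µL acetonitrile, and load. Rinse with 100 µL of the same mixture, then elute with 100 µL of 50% acetonitrile/0.2% acetic acid, twice.
4. Dry thoroughly from methanol. Under a fume hood, give two treatments with 80 µL anhydrous 3 M methanolic HCl, drying each after 15 minutes to curb byproducts.
5. Enrich on Fe-NTA and search with +14.0157 Da on Asp, Glu and C-termini.
6. Rank by recurrence among patients sharing the presenting allele. Count an absence only where standards recovered well, and confirm finalists by targeted MS.

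The case for HILIC is preliminary, and trifluoroacetic acid may improve C18, so pilot both on spare tissue.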